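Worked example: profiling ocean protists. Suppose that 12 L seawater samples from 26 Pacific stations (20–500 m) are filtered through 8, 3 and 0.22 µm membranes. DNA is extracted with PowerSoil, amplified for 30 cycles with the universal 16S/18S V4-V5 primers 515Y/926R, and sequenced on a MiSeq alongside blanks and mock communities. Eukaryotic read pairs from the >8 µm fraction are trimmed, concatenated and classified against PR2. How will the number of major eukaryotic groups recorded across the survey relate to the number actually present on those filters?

For a major group to vanish from your survey, essentially all its members must be missed in every sample where they occur. That is a much higher bar than distorting its share of the reads.

The primers are the first thing I would question, since one pair has to serve both prokaryotes and eukaryotes. However, 515Y and 926R bind some of the most conserved stretches of small-subunit rRNA genes and match most eukaryotic lineages well. A mismatch can depress a taxon considerably over 30 cycles, but seldom erases a whole diverse group. Lineages with divergent or unusually long genes, such as foraminifera and some excavates, are the plausible exceptions.

PCR, clean-up and MiSeq clustering also select by length. The 18S product is roughly 200 bases longer than the 16S product, so it loses ground in a mixed library, and its paired reads generally fail to overlap. Requiring a merge would discard most eukaryotes, but your concatenation avoids that. Even a severalfold penalty should be tolerable in the >8 µm fraction, which is rich in protists carrying many rRNA gene copies. A mixed 16S/18S mock will show how large the penalty is.

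Finally, filtration can burst delicate cells, while extraction can leave tough cysts unopened. PowerSoil's bead beating opens a broad range of cells, and 12 L samples from 26 stations give each group many chances to appear. Cells that pass through the membrane do not count against you, because your comparison is with what is on the filters.

You should therefore record close to the number of major groups actually present, perhaps missing a few rare or divergent ones. Expect dinoflagellates, Syndiniales, ciliates, radiolarians, diatoms and other stramenopiles, haptophytes, chlorophytes and animals, among others. The shared primers should not cause a large shortfall at this rank, although read proportions will not equal cell proportions.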